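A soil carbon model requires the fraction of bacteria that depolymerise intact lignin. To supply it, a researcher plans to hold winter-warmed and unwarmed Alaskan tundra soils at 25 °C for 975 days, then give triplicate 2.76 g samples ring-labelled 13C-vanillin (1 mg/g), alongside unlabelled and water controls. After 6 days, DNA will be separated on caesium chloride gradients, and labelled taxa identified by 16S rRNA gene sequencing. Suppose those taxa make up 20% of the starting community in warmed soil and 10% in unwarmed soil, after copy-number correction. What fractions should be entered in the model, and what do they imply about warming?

The label is in vanillin, a small, soluble aromatic, whereas the model asks about breaking down an insoluble polymer. Depolymerising lignin requires extracellular oxidative chemistry, such as that of peroxidases and laccases. Assimilating vanillin requires only uptake, oxidation to vanillate, demethylation and ring cleavage. Many soil bacteria can do the latter without attacking lignin, living on fragments released by fungi and other organisms. Conversely, some depolymerisers may take up little vanillin.

This mismatch changes the answer. Adding free vanillin bypasses the very step the model needs, and six days also allows some label to pass to cross-feeders. The unlabelled and water controls help establish which taxa incorporated 13C, but cannot show which of them attack lignin. Nor can the error be assumed to cancel between soils, since warming could favour consumers of small aromatics without changing the depolymerisers.

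Neither 20% nor 10% should therefore be entered. They are probably overestimates, but are not strict upper bounds, and the twofold ratio cannot be transferred either. The result shows that taxa acquiring vanillin carbon under these conditions were about twice as relatively abundant in the warmed soil's starting community.

The parameter needs a test with polymeric 13C-lignin, washed free of small fragments, combined with evidence of polymer cleavage by the labelled taxa. Until then, it should be treated as unknown and varied in a sensitivity analysis, with no warming effect on lignin depolymerisers inferred.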